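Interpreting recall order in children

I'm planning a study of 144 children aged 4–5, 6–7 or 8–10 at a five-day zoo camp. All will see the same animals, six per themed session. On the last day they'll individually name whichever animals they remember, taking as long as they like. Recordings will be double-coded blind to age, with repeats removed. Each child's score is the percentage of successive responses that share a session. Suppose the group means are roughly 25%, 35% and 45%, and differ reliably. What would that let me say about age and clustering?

Your older children will probably name more animals, so I would first check whether longer lists could raise the score by chance. They do produce more same-session pairs, but you divide by the total number of pairs. After any animal, five of the remaining animals share its session. With one session a day, there are 30 animals and chance is 5/29, or about 17%. With two a day, it is 5/59, or about 8%. For random recall, that expectation is the same whether a child names five animals or twenty. Nor does the score run out of room, since finishing each six-animal session before moving on gives over 80%.

Chance would be higher for a child who remembered animals from only a few sessions, even in random order. Twelve animals drawn equally from three sessions give about 27%, and twelve from just two give 45%. To explain your trend, though, older children would have to draw on markedly fewer sessions while naming more animals. With only six available per session, longer lists tend to spread more widely, so this is more likely to flatter the youngest group. Shuffling each child's own list would give you an individual baseline.

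The remaining limit is that each session shares a theme as well as a time and setting. Two animals could be named together because they were seen together or because they are similar, and this score counts both alike.

You could fairly say that clustering by session increases with age, with older children more likely to name animals from the same session consecutively, by about 20 percentage points from youngest to oldest. Longer lists alone would not explain that. I would describe it as greater organisation by themed session, leaving open whether it reflects memory for the occasion, category knowledge or a deliberate strategy.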